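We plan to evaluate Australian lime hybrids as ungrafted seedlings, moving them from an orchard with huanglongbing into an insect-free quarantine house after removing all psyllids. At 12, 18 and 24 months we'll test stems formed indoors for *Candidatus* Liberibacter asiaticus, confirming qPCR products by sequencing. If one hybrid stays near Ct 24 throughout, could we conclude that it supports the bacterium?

**Best answer:** People will ask about off-target amplification, but your sequencing addresses that.

The subtler issue is inferring multiplication from DNA, which can travel and linger after cells die. An outside reservoir can keep such a signal topped up. This is probably why scions on infected rootstocks can show positive stems although their leaves are negative and their budwood transmits nothing. For those plants, stem Ct alone cannot support a susceptible call.

Your seedlings have no such reservoir. They stand on their own roots, with no infected graft and no feeding psyllids. Leftovers from the orchard would be diluted by growth, and could not sustain a strong signal in successive new stems for two years. The bacteria would have to be multiplying somewhere in the seedling, all of which is one genotype. Read the result in the ordinary way, and report that the hybrid supports persistent infection.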